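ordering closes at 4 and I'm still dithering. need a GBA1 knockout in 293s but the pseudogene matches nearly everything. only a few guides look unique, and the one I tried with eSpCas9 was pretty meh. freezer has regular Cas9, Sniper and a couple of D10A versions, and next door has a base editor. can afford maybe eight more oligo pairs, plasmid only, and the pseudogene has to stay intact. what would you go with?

I'd go with Sniper and single guides, with two nickase pairs alongside. Order your best four or five unique guides in shared coding exons, favouring those where GBAP1 lacks the PAM, then those with at least two mismatches near the PAM. Retest your existing guide too, especially if it has an extra 5' G, which eSpCas9 nuclease dislikes. Look at the 55 bp stretch in exon 9 that GBAP1 lacks, although a cut that late needs checking at the protein level.

Spend two oligo pairs on nickase partners for a unique guide, with PAMs facing outwards and nicks ideally 40 to 70 bp apart, up to about 100. Your meh guide still counts, since a weak cutter with eSpCas9 can work well in a D10A pair, though only testing the pair will tell you. Use eSpCas9-D10A if you have it, as ordinary D10A is likelier to cut the pseudogene. The partner can match both loci, since a lone nick is usually repaired cleanly.

If next door's editor is a cytosine editor, spend any remaining oligos on guides that create early stops. That lowers the risk of deletions and gene conversion between the loci, but the guides must still discriminate. An adenine editor would need a splice site target.

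Before 4, check your cloning overhangs and add primers specific to each locus, with their 3' ends on sequence differences. They're worth sacrificing a guide for, because coamplification will make your results unreadable.

Transfect about 500 ng per well of a 24-well plate, comparing Sniper, regular Cas9 and the nickase pairs, and sequence both loci after three days. Clone from the most active condition that spares GBAP1. Screen a few dozen clones, since 293s may carry extra copies, then confirm loss of GCase activity and check GBAP1 copy number as well as sequence.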